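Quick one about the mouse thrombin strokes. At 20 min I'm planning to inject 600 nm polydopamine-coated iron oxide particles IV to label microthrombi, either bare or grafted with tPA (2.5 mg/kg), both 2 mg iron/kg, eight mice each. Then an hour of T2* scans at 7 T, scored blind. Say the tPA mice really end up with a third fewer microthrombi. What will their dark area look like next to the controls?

A particle injected at 20 minutes circulates briefly, either catching on a microthrombus or being cleared by the liver and spleen within minutes. Could grafted tPA prevent that attachment? It would need to cut labelling by tens of percent to mimic the proposed effect. Protein may cover some polydopamine, but bare particles also acquire a protein coat in blood, and tPA itself binds fibrin. Substantial labelling failure therefore seems unlikely.

Once attached, a tPA particle generates plasmin, and its clot loosens over tens of minutes. The iron stays magnetic, so it could keep marking a clot that has gone. To erase the difference, however, most of it would have to remain in place. At 600 nm it is largely confined to the lumen, and with little time for cellular uptake, returning flow should carry most of it away. Particles on surviving clots stay dark.

The tPA mice should therefore show a smaller dark area, roughly a third below controls by the end of the hour, although blooming and overlapping voids make the proportion inexact. The earliest scans may look similar, with the gap opening as lysis proceeds, so the late scans provide the best comparison.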